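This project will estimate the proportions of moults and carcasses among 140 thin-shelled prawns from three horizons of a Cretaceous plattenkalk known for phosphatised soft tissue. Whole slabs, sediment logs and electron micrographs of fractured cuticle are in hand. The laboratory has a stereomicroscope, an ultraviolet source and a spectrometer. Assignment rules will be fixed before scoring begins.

**Basis.** Muscle will be the primary evidence. Endocuticle lamination, although used in lobsters, can persist in prawn moults down to the fine inner laminae. It will support no assignment, including "probable carcass".

**Prerequisite.** For each horizon, we will establish whether comparable prawns routinely preserve muscle. Where they do not, its absence will carry no weight.

**Observations.** We will search bodies under visible and 365 nm light. Because both tissues luminesce, apparently empty specimens will be measured at several spots of about one square millimetre through a 410 nm long-pass filter. Each emission spectrum will be divided by its maximum and compared with local muscle and cuticle.

**Decisions.** Muscle will establish a carcass. A well-exposed body without the expected muscle will be scored as a moult. Confidence will increase if the carapace is missing from an articulated sternum, limbs and pleon, provided the logs indicate quiet water and rapid covering. All others will be indeterminate.

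**Reporting.** We will give all three counts with supporting evidence. Since lamination's failure rate is unknown, we will afterwards compare it between the classified groups.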